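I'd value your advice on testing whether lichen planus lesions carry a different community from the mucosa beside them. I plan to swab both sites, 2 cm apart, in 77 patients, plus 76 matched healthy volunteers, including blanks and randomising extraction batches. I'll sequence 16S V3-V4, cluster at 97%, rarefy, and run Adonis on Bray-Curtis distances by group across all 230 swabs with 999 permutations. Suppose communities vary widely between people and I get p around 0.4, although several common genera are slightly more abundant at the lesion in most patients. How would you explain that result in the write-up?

Consider what that p-value responds to. Adonis compares the separation between groups with the variation within them, which here is mostly variation between people. Shuffling labels freely across 230 swabs treats them as independent, although 154 form pairs from the same mouths. Your real lesion and adjacent groups contain exactly the same people, so personal differences cancel between them, whereas shuffled groups differ through those personal differences. The null distribution is therefore too large for the paired question. You could easily get p around 0.4 either with no lesion effect or with a small, consistent one, and genera moving the same way in most patients favour the latter.

Saliva shared between sites only 2 cm apart could also dilute a local difference. That probably reduces the effect size, but it would have to erase the contrast almost entirely to explain the result alone, which fits poorly with the consistent shifts.

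I wouldn't write this up as evidence that the communities are alike, because the planned test doesn't answer your question. Analyse the 154 patient swabs with patient entered before site, and restrict permutations to within each patient, using patient as the block or stratum. Report the site R² alongside p. Test genera using paired differences in log-ratio abundance, correcting across all genera tested. Compare the volunteers separately with one patient site at a time.

The likeliest outcome is a detectable but small lesion effect, although only the rerun can establish that. If it does, you could write: "Community composition varied mainly between individuals. An unrestricted test, which ignored pairing, detected no group difference, whereas within-patient analysis showed a small, consistent shift at lesions."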